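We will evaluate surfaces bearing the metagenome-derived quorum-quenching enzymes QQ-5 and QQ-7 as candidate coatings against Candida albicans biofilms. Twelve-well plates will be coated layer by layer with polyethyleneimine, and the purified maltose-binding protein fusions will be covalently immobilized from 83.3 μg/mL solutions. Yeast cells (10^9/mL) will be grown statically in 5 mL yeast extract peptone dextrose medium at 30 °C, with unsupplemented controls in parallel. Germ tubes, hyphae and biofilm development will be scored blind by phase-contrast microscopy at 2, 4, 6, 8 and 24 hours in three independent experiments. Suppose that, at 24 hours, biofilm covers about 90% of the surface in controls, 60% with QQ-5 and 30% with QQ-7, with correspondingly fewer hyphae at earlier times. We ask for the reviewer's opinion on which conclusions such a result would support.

Let's compare what sits on each surface. Could maltose-binding protein itself hinder attachment or hyphal growth? It has no expected antifungal activity, and both fusions carry it. To explain 60% versus 30% coverage, it would need both a strong effect and substantially different loading from equally concentrated solutions, which seems unlikely.

Polyethyleneimine deserves more thought, because polycations can alter adhesion and damage cells. If our controls lack it, it could contribute to the reduction from 90%, particularly for QQ-5. However, it is also shared by both coatings, so it cannot readily explain QQ-7's advantage, and it is part of the product we are evaluating.

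We should also check whether 10^9 cells/mL describes the stock, since that final density would bury the surface in sediment and prevent the scoring described.

Given the stated result, we can conclude that both coatings reduce biofilm coverage under these conditions, by about one third for QQ-5 and two thirds for QQ-7, making QQ-7 the stronger candidate. Fewer early hyphae are consistent with delayed filamentation contributing. Attributing the effect specifically to quorum quenching would require matched surfaces bearing the tag alone or inactive enzyme, but the case for pursuing these coatings stands.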